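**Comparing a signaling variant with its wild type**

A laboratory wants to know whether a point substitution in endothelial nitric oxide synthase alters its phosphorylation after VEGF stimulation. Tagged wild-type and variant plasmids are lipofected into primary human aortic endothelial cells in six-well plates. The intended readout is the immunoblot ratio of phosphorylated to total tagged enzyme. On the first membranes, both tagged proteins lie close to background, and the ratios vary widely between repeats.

A ratio of two near-background bands is mostly noise, so expression must be improved before the variants are compared. Raising the DNA dose is an unreliable remedy. Primary endothelial cells detect cytosolic DNA through cGAS–STING, and the interferon response driven by TBK1 and IKKε appears to restrain the transgene. Temporary inhibition of these kinases with MRT67307 typically yields about four to five times as much protein, even in fully supplemented medium.

1. Plate 20,000–23,000 cells/cm², or about 200,000 per well, for 80–90% confluence the following day.
2. Allow 2.5 µg DNA per million cells, here 500 ng. Dilute it with 1 µL P3000 in 250 µL Opti-MEM. Combine with 3.75 µL Lipofectamine 3000 in a further 250 µL, and let the mixture stand for 10 minutes.
3. Bring the culture to a final 5 µM MRT67307, and add the complexes at once.
4. Rinse after 4 hours, or sooner if stress is visible. Prolonged contact with complexes is toxic with or without the inhibitor.
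5. **Refeed with medium containing 5 µM MRT67307.** Treatment that ends when the complexes are removed is ineffective.
6. Wash and change to drug-free medium at about 24 hours.
7. Stimulate and lyse at about 48 hours.

The final drug-free day matters in a phosphorylation experiment, because it separates the assay from the kinase inhibitor while expression persists. Recovery of signaling has only been inferred, however. Confirm that the wild-type enzyme localizes correctly and responds normally to VEGF before interpreting the variant. Questions about inflammation, autophagy, or metabolism require direct proof of recovery or another method.

Wild-type, variant, and empty-vector wells must receive equal DNA and inhibitor exposure. For each new donor, test zero to 5 µM inhibitor at 500 and 1,000 ng DNA, and adopt the lowest adequate doses that leave cells healthy. Because the evidence is chiefly from bulk blots, verify the gain against an uninhibited transfection and count expressing cells separately.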